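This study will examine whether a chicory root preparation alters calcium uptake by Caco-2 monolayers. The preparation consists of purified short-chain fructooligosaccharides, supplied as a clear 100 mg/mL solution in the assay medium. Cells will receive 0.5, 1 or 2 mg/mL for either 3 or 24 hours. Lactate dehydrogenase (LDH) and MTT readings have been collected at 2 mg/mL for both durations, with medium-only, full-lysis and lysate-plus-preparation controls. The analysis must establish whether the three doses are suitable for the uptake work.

Tolerance will be judged from the highest dose. That inference can fail for ethanolic plant extracts, whose hydrophobic constituents may precipitate on entering medium, leaving a high dose apparently harmless while lower doses injure membranes. This preparation contains water-soluble sugars that are already dissolved in the same medium at fifty times the highest working concentration. Dissolved exposure will therefore follow the nominal dose, and no additional dilution series or precipitation measurement is required.

The analysis will proceed as follows.

1. Each plate will be checked for clear separation between medium-only and full-lysis readings, with the latter inside the assay's linear range. Plates that fail will be repeated.

2. Lysate containing the preparation will be compared with equally diluted lysate alone. Any suppression beyond replicate variation will be resolved before low LDH readings are accepted.

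3. Percentage release will be calculated as 100 × (treated − medium only) / (full lysis − medium only), using controls from the same plate and duration. Replicate wells will be averaged, and their spread will be reported.

4. Release below 10%, a conventional limit, will count as a pass. The two durations will be judged separately, because tolerance at 3 hours does not establish tolerance at 24.

5. Blank-corrected MTT reduction will be expressed as a percentage of the medium-only value. A clear decline will prompt investigation. A normal value will not reverse an LDH failure.

6. If 2 mg/mL passes, all three doses will be accepted for that duration. If it fails, 0.5 and 1 mg/mL will be tested directly before use.

7. Medium from the calcium uptake wells will be assayed for LDH as routine quality control. Conditions exceeding the limit will be reported and left out of the uptake estimates, since membrane damage can distort them.

The conclusions will apply to this preparation, this cell line and the durations tested.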